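When something is missing from a result, was it ever in the portion examined?

The immune protein BAFF, mixed on ice with an excess of its soluble receptor, forms a complex that precipitates for unknown reasons. A biochemist who spins the tube cold and keeps the liquid finds little but free receptor. Nearly all the complex is in the pellet.

Colonies of Campylobacter picked from plated chicken gut contents can all belong to one type, although others abound on the same plate. Those others may be less apt to form neat, pickable colonies. In both cases, a handling step decides what can be found.

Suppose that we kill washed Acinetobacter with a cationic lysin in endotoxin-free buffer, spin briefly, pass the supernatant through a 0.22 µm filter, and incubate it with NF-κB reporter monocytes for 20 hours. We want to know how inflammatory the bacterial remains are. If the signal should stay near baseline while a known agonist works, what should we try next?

Before adding more bacteria, ask what never reaches the wells. Whenever recovery depends on physical form, a target in the wrong form is undercounted. Here the membrane does the choosing, as the cold spin and the picking did, and inflammatory remains could be declared inert. BAFF can be rescued by warming its pellet, but no such recovery is established for this filter, so we bypass it.

With lysin-killed Pseudomonas aeruginosa, 0.22 µm filtration can abolish the NF-κB response, possibly because the lysin gathers bacterial components into aggregates. For Acinetobacter this is a suspicion, which a split sample will test. Find a dose and time that leave no survivors, keep the main portion unfiltered, and filter a matched portion. Plate 100 µL of each, neutralizing residual lysin, and require no colonies after at least a night at 37°C. Assay both at several dilutions, with suitable antibiotics. If the filtrate is weaker, base the conclusion on the unfiltered material.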